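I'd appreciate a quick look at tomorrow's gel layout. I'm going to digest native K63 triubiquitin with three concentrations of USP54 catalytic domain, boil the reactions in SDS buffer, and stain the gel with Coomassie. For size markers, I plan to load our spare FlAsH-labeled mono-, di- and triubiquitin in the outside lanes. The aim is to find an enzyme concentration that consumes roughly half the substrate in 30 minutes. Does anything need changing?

Your layout is fine. FlAsH causes trouble when it is used to label the K63 triubiquitin that the USP54 catalytic domain has to cut. Cleavage then slows and you underestimate the enzyme. In that kind of assay I would have you compare labeled and unlabeled chains under the same conditions before increasing the dose, with TAMRA–maleimide on a unique C-terminal cysteine of the proximal ubiquitin as a fallback. Your fluorescent chains go straight into their own wells, so they cannot influence digestions that have already ended.

Set up the three reactions with equal substrate, and add a fourth without enzyme. Stop all four at 30 minutes and load equal volumes. Scan the marker fluorescence, if you want it, before staining. Tags can shift migration a little, so let the undigested lane fix the exact position of native triubiquitin. Divide the intensity of that band in each reaction by its intensity in the control.

Load the FlAsH markers as planned, and pick the concentration that leaves closest to half.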